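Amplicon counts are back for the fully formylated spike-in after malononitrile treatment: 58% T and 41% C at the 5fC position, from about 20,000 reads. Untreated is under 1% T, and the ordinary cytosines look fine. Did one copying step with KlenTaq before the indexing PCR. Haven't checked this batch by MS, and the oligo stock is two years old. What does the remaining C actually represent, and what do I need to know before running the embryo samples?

The 41% C is probably a mixture of molecules that never got labelled and labelled ones that the polymerase still read as C. The counts alone can't separate those, so treat 58% as the efficiency of the whole assay. KlenTaq inserts G as well as A opposite the adduct, and near pH 7.0 with equal dNTPs that alone could give your split, even with complete labelling. If you copied in the usual alkaline buffer, I'd suspect incomplete labelling first, followed by G insertion, then a stock that is no longer, or never was, fully 5fC. Stalling at the adduct magnifies any unlabelled fraction, because those molecules copy more readily.

The quickest way to tell is LC-MS of the untreated stock and the treated batch, looking for a gain of 48 Da. If the stock is good but starting material remains, repeat with fresh malononitrile, check the pH and extend the incubation until conversion plateaus. If the stock contains plain C or oxidised material, replace it, since neither will label. If labelling is essentially complete, the copying step is responsible, so try alkaline buffer, a higher dATP:dGTP ratio, a longer extension or another polymerase. Check full-length yield too, since A insertion gives your signal but may also cause pausing. The original template may also be copied during indexing, so that enzyme can affect the ratio too. Without MS, sequence a labelling time course alongside a fresh oligo. Rising T implicates the chemistry, a better fresh oligo implicates the stock, and a shared plateau suggests the polymerase.

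Before using embryos, you need conversion to be reproducible, though it needn't reach 100%, so keep the copying pH and dNTP ratio fixed. Run 0, 5, 10, 25, 50 and 100% mixtures of verified 5fC oligo in triplicate, at embryo-like input with carrier DNA, ideally in a few sequence contexts. Measure the false positive rate on treated unmodified DNA, because at your present efficiency a site with 10% 5fC gives only about 6% T, or less with copying bias.

Put the spike-in into every sample and keep an untreated or genotyped reference to exclude real C-to-T variants. Add UMIs at the copying step if you can, since 20,000 reads from an embryo may represent only a handful of molecules, and a C read from one molecule won't rule out 5fC.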